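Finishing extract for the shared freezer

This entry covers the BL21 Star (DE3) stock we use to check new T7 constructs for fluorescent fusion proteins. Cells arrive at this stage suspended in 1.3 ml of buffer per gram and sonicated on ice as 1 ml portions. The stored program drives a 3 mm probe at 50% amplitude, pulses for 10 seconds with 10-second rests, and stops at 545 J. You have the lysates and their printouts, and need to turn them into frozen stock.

Whether an extract benefits from a warm run-off incubation depends on the sonication energy it received. At roughly 1,070 J/ml, even BL21 Star loses activity, and an hour at 37°C with a second spin helps recover it. Our program stops at about half that dose, so the standard finish applies.

1. Copy the dose onto the batch record. Delivering 545 J to 1 ml gives 545 J/ml, effectively the 540 J/ml optimum for these settings, which rules out over-sonication.

2. Mix in DTT to a final 3 mM. This keeps the extract's enzymes in reducing conditions.

3. Centrifuge at 4°C and 12,000 × g for 10 minutes. This pellets debris and unbroken cells while the expression machinery stays in solution.

4. Move the supernatant to cold tubes without incubating it. Properly sonicated extract of this strain performs well in T7 reactions as it is.

5. Flash-freeze single-use aliquots at once, so that nobody needs to thaw and refreeze the stock.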